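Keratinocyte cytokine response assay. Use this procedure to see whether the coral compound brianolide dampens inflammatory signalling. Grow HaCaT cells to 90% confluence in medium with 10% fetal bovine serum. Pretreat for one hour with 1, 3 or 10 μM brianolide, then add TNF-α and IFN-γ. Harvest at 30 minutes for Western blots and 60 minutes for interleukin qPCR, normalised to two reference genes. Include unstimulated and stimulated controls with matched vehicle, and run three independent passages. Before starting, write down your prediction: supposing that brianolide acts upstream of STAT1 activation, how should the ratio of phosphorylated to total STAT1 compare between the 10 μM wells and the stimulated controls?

The blot measures antibody binding to one phosphorylated site, relative to the whole STAT1 pool. IFN-γ drives Tyr701 phosphorylation through JAK1 and JAK2 within minutes, so a 30-minute harvest should give a strong band in stimulated HaCaT cells and little in unstimulated ones. Tyr701 is the appropriate site, since Ser727 also receives input from stress kinases activated by TNF-α.

The ratio could mislead if its denominator changed. STAT1 is itself interferon-inducible, and overnight stimulation can raise the total considerably. Here, however, the cells see cytokine for only 30 minutes and compound for 90, too little time for much change in this long-lived protein. The total bands should be similar across lanes.

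Injured cells could also phosphorylate STAT1 poorly and mimic specific inhibition. This would require substantial damage within 90 minutes, and nothing given suggests that at 10 μM. Simple cell loss would reduce both bands and largely cancel in the ratio. Intact monolayers and steady total STAT1 would make gross toxicity an unlikely explanation.

Conversely, serum albumin could bind a lipophilic compound and hide some of its activity. That would raise the concentration needed, but could not reverse the effect, and it would have to remove most of the active compound to erase inhibition at the top dose. It mainly makes the size of the response uncertain. If brianolide were inactive, or acted only downstream of phosphorylation, the ratio would match the stimulated controls, even if interleukin transcripts fell.

The prediction to record is that the ratio of phosphorylated to total STAT1 will be lower in the 10 μM wells than in the stimulated vehicle controls, with total STAT1 essentially unchanged. It will probably remain above the unstimulated baseline, with smaller reductions at 1 and 3 μM. Such a result would fit action upstream of STAT1 activation without identifying the molecular target.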